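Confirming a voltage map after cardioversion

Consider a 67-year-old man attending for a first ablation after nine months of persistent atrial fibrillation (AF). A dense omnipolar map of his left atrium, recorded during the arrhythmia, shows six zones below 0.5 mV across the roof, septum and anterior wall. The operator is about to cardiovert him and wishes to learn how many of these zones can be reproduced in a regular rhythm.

Atrial voltage depends on rate as well as rhythm. A reference paced at 600 ms alters both, concealing tissue that falters only when activated rapidly. Roughly nine in ten zones that vanish on such a map can be expected back at 250 ms.

The operator therefore acquires two bipolar maps before ablating, at 600 ms and 250 ms. The fast one comes last because it may reinduce AF. Both use the same catheter, settings and coronary sinus site, at a density similar to the AF map. Only beats with 1:1 capture count, and falling blood pressure requires a pause.

Points are paired within 3 mm and judged against 0.5 mV. A zone still low at 600 ms is fixed. One that is normal there but low at 250 ms is functional, and one normal at both is unconfirmed. Each class is reported, together with this ratio:

Reproduced fraction = (fixed + functional) / all AF zones assessed at both rates.

Reproducing a zone proves neither that it is fibrotic nor that ablating it helps.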